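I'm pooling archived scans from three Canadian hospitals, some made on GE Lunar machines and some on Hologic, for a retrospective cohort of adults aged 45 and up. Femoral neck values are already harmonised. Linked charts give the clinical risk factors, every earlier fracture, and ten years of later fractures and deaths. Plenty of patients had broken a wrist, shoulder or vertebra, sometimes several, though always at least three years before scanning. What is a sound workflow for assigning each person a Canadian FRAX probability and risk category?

Carry the detailed fracture history through to the end, because you will need it after FRAX has run. Whichever scanner supplied the density, the calculator cannot tell one old wrist fracture from a vertebral fracture or three separate breaks. It underestimates risk for the latter two histories, which puts some patients in too low a category.

1. Establish how many separate low-trauma fractures were clinically diagnosed in each person. Omit the skull, neck, hands, ankles and feet. Any two remaining fractures count as multiple. Note which people had a clinical vertebral fracture.

2. Calculate Canadian FRAX with femoral neck density, setting prior fracture to yes wherever a fracture qualifies.

3. Correct the outputs. For multiple fractures, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. That hip correction is proportionally the largest. For a clinical vertebral fracture on its own, the factors are 1.3 and 1.0. Someone with both histories gets the multiple-fracture factors only. People with one hip fracture, one other fracture or none need no change.

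4. Only now apply the 20% major and 3% hip cutoffs. A patient with old vertebral and wrist fractures who starts at 19% and 2.6% finishes at 24.7% and 4.4%, above both.

5. Use your follow-up to check calibration. For each history group, estimate ten-year cumulative incidence with death as a competing event, and divide by the average prediction. For local factors, derive these ratios from unadjusted predictions in a random two-thirds of patients and keep those with confidence intervals excluding one. Corrected ratios in the held-out third should be close to one.

That check is worthwhile because the factors lack external validation, evidence in men is thin, and 1.7 is a rough figure that may overstate the excess after exactly two fractures. Report an uncorrected sensitivity analysis too. Don't assume the factors carry over to other countries' models, scores without density, or silent vertebral fractures found only on imaging.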